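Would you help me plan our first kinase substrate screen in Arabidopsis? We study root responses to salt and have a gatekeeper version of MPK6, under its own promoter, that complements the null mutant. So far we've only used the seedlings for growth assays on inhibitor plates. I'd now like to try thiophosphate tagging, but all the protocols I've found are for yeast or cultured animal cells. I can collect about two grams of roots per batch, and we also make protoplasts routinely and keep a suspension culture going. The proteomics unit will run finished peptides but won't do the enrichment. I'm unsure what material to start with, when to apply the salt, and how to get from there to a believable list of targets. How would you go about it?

I'd salt-treat intact seedlings, then label in root extracts, because bulky ATPγS analogs don't enter intact cells. Protoplasting itself activates MPK6, and suspension cells may lack root targets, though they're useful for practicing the capture.

First, let seedlings settle overnight in liquid medium, add 150 mM NaCl, and sample at 0, 5, 15 and 30 minutes. Choose the peak on a phospho-ERK blot, including a mock treatment because handling also activates MPK6.

Grind frozen roots into roughly 50 mM HEPES pH 7.5, 100 mM NaCl, 10 mM MgCl2 and 0.1% NP-40, with PVPP and protease and phosphatase inhibitors, then quickly desalt. Compare benzyl, phenylethyl and furfuryl analogs at 100 to 250 µM for 20 to 30 minutes at room temperature, with 0.2 mM ATP and 3 mM GTP to suppress background. Alkylate aliquots with 2.5 mM PNBM and blot for thiophosphate ester, looking for bands absent from wild type.

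Two grams should give a few milligrams of protein, so budget one batch per sample. Use gatekeeper and wild-type MPK6 plants, with and without salt, in three biological replicates. Digest without PNBM or iodoacetamide, which would block capture. Bind peptides to iodoacetyl agarose overnight in the dark, wash thoroughly, release with 1 mg/mL Oxone, and immediately desalt on C18 for the unit. Spike in thiophosphorylated myelin basic protein before digestion to track recovery, and expect to lose cysteine-containing peptides.

Native levels of MPK6 may label too weakly even if the line responds well on inhibitor plates. If so, add recombinant gatekeeper MPK6 activated with constitutively active MKK4 or MKK5. That improves sensitivity, but salt dependence must then be established in plants.

Keep sites found in at least two replicates and absent or much weaker in controls, favoring those followed by proline. The believable targets are those that also rise with salt in living roots and fall with your inhibitor only in the gatekeeper line. Test that by ordinary phosphoproteomics, then take the best few into phosphosite mutants and growth assays.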